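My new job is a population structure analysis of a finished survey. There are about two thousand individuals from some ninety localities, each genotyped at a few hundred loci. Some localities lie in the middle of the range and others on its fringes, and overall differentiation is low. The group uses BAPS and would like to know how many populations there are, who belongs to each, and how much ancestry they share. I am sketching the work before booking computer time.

Data like these come from visiting places and sampling a few dozen individuals at each. A small population that separated recently therefore contributes few genotypes, with allele frequencies only slightly different from its neighbours'.

My instinct is to allow 25 clusters and accept any repeatable answer below that. However, the upper bound also controls how finely BAPS splits the sample initially. A small group buried in a large starting cluster may never get out, and repeats can all make the same mistake. I need a score to hold them against.

1. I will cluster with localities as groups, beginning with ten runs bounded at 30. Ninety units are far easier to search than two thousand.
2. I will save the highest log marginal likelihood (logML). That partition is also a legal partition of individuals, so its score compares directly if I keep the individuals, loci and likelihood model identical. With a uniform prior, the odds of A over B are exp(logML_A − logML_B).
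3. I will run replicated individual clustering. Anything below my saved score has missed the optimum, however well the runs agree. This is the check that matters most.
4. I will lift the bound through 100, 300, 500 and 800, sharing runs among computers, until the score equals or passes the saved one and gains no more. These values come from limited experience with BAPS 5, so I may need less or more.
5. If I can supply a starting partition, I will also launch from the locality solution, which may work with a modest bound.
6. I will take the best partition, compare membership between the routes, and only then estimate admixture. My report will give all bounds and both levels' scores.

If localities prove heavily mixed, their score is an easy target, and I must rely on lifting the bound. Even passing it does not guarantee the global optimum, and a cluster could be just a family.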